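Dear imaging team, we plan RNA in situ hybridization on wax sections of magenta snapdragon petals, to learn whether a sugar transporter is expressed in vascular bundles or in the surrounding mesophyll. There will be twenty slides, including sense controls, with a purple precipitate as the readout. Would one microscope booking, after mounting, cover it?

Yes. Imaging only at the end can overlook something that survives the early treatments, since a detectable remnant often outlasts rough handling. Short DNA, for example, stays with lightly fixed p53 protein in detergent gels that might be expected to separate them.

In snapdragon, petal colour can persist in wax and vanish during dewaxing and hybridization, so anyone comparing expression with a colour pattern should photograph sections before removing the wax.

Your sections may well hold colour too, but you are scoring bundles against mesophyll. Both are recognised by their anatomy on the finished slide, and knowing where the magenta was would change none of those calls. Book the single session, and image antisense and sense slides at the same settings.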